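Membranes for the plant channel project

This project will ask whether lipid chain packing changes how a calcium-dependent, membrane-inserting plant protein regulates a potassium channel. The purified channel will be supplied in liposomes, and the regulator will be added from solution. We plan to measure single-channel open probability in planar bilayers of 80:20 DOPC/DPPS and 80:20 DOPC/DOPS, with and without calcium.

Most people would first try painting from decane, then switch to DOPS when the saturated lipid gave trouble. DPPS does not dissolve in decane, a conclusion drawn from lab experience without solubility testing. Switching removes the variable under study and can change protein behavior. In cholesterol-free membranes, for example, synaptotagmin-1 inserts with DOPS but is largely excluded by DPPS.

Use the following route. It is established with syntaxin-1A/SNAP-25B and untested with other embedded proteins, so the amounts and buffers are starting values for our channel.

1. Suspend each lipid mixture at 30 mM in pure water. This avoids having to dissolve DPPS in decane.
2. Mix 5 µl with 1 µl of channel liposomes, initially about 400 µM lipid and 400 nM protein. The channel then goes on with the lipid.
3. Pipette over the aperture and vacuum-dry for 60 minutes. Keep the cup horizontal so that the drop stays in place.
4. Mount immediately and add 25 mM HEPES, 10 mM KCl, pH 7.4, to the trans side to rehydrate the deposit.
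5. Press firmly on top of the cup, because buffer must be forced through to unplug the hole.
6. Add 25 mM HEPES, 100 mM KCl, to the cis side, and reseal with a fine brush dipped in plain decane so that a bilayer can form.
7. Once it forms, exchange the cis buffer to remove loose material. Add the regulator and record in 0.5 mM BAPTA or 0.5 mM free calcium to isolate the calcium response.
8. Log 80:20 as the starting composition, since decane may take up DOPC more readily than DPPS.
9. Begin with a DOPS membrane, to see that the channel tolerates drying. Look for its usual conductance and gating, adjusting the protein load if there are too few or too many channels. With that activity in hand, make both the DPPS and DOPS series by this same procedure so that preparation does not confound the comparison.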